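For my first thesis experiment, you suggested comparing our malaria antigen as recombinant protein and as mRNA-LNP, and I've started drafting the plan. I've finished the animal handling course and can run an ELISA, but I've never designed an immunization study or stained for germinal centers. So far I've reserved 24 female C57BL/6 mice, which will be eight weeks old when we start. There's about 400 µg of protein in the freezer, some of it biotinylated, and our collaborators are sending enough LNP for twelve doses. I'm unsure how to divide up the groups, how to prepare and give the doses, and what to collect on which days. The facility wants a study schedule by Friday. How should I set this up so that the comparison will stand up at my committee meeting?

I'd run a single-dose comparison with two harvests, since twelve LNP doses then give you up to six mice per time point.

1. Assign ten mice to LNP, ten to protein and four to PBS if those twelve doses include no overage, as I'd assume. That gives five per vaccine per harvest and covers syringe losses. Randomize across cages and code the samples.
2. Bleed everyone two days before dosing.
3. On day 0, inject 50 µl into one thigh muscle under isoflurane. Use 10 µg of protein mixed 1:1 with AddaVax, or your collaborators' LNP dose, typically 1 to 5 µg. Don't vortex or refreeze LNP.
4. On day 12, collect serum and the draining inguinal, iliac and popliteal nodes from half of each group. Stain for viability, B220, CD38, GL7 and Fas, plus biotinylated antigen on two differently colored streptavidins.
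5. Bleed the remainder on day 14, then collect serum and nodes on day 28.

Name day 28 IgG titer as your primary endpoint and analyze log values. Tell your committee that five per group detects only large differences, and that you are comparing formulations, since protein and RNA doses aren't equivalent.

Protein in AddaVax usually works intramuscularly, but that route may not suit a fragile multimer. If the protein group shows no specific response, try the same dose intraperitoneally in a few extra mice, checking spleen and serum, before concluding that it can't prime.

Before starting, rehearse the injection, dissection and staining on a spare immunized mouse, as the nodes are easy to miss.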